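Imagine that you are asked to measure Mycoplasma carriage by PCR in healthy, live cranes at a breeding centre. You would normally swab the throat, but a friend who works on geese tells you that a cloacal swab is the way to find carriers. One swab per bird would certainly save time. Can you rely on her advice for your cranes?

A PCR result comes from whatever one swab picks up at one spot. In hunted white-fronted and taiga bean geese, relying on the throat loses nearly every carrier the cloaca reveals, so widespread carriage looks scarce. For those birds, your friend's advice is dependable. For live cranes, it is only a reasonable guess. So test both sites in your first 15–20 birds with the same genus PCR, and count those positive at just one. If the cloaca finds carriers and the throat adds next to none, drop the throat swab. Otherwise, take both from every crane.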